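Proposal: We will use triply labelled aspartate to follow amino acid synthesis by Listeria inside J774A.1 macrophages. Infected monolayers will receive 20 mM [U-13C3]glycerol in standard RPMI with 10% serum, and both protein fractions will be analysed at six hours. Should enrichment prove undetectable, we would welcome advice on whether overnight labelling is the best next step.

Review: The precursor has to be admitted by one cell before another can use it, and the first is already well supplied. Where a preferred food suppresses entry of a lesser one, waiting longer is unlikely to help. Standard RPMI gives your macrophages 11 mM glucose, so the bacteria could be making aspartate briskly from unlabelled carbon while appearing to make none.

Even 2.5 mM glucose can prevent glycerol from labelling either these cells or their bacteria, probably at the uptake step, with no sign of ill health. I would therefore replace the overnight fallback, and preferably the first attempt too. Expand the cells with glucose, wash at infection, and switch to glucose-free RPMI containing 20 mM tracer and 2 mM glutamine. Dialysed serum is sensible, though untested. Keep the six-hour harvest, because going without glucose damages the host, and check viability against a glucose-fed infection.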